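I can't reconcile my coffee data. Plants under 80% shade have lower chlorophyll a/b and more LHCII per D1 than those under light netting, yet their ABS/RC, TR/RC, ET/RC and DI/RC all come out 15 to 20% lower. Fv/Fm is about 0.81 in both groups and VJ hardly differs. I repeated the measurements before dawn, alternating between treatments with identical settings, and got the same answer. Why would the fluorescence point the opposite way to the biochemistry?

My first suspect is the JIP-test's assumption that PSII units are unconnected. TR/RC is calculated as the initial slope, Mo, divided by VJ, and the other three fluxes follow from it using VJ and Fv/Fm. With those two unchanged, your four decreases are one observation: fluorescence initially rises 15 to 20% more slowly in shade leaves. That rate depends on connectivity and the light reaching each photosystem as well as its antenna size.

I'd consider these causes, in order:

1. Shade leaves may have greater connectivity. Closed centres pass excitation to open neighbours, making the rise more sigmoidal and lowering Mo, potentially enough to reverse a treatment difference.
2. Shade leaves may screen the flash more strongly. Shaded coffee is often darker green, with densely packed pigment and larger grana, so each chlorophyll receives less light, which can outweigh a larger antenna. Measure chlorophyll per area and plot TR/RC against it. A common trend within and across treatments would support this, although similar chlorophyll per area wouldn't exclude packing effects.
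3. Heat stress under light netting could raise Mo. Normalise your traces between O and J and subtract the group means. A band near 0.3 ms would fit, though optics can mimic it.
4. Some extra LHCII may contribute little to PSII, for example by serving PSI. Blots measure abundance rather than coupling, but this would more readily explain a missing increase than a reversal.

Check connectivity first by calculating each existing trace's curvature, C, from the readings at 50, 100 and 300 µs and 2 ms (FJ):

- VJ = (FJ − F50)/(Fm − F50)
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]

Inspect traces with negative or extreme C, since it is sensitive to noise. Multiply each trace's fluxes, calculated with F50 as the origin, by its own 1 + C and retest. If the gap closes or reverses, connectivity could explain it. Attributing curvature to connectivity is debated, so report these as model estimates alongside the uncorrected values.

An independent test is fluorescence induction with about 10 to 20 µM DCMU in dilute thylakoids, at equal chlorophyll and light. Include PVP and ascorbate when grinding, because coffee is rich in phenolics. If the shade samples close faster overall, their functional antenna is larger.

If that isn't practical, base your antenna conclusion on the biochemistry. Another identical leaf run is unlikely to add anything.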